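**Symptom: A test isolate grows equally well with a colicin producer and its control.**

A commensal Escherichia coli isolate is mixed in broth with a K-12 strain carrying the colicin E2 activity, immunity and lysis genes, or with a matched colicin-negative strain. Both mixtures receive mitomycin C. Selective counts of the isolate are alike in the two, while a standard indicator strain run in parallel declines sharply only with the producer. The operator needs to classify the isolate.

**Interpretation and action:** Induced co-cultures can give false negatives when a bacteriocin has no route out of the cell, as is likely for syringacin M. Such mixtures call for drying and regrowth. This producer has a lysis gene, however, and the indicator's decline confirms that active colicin gets out, so drying is unnecessary. Read the assay normally by calculating log10(isolate CFU with control / isolate CFU with producer). If replicates stay near zero, record the isolate as insensitive to colicin E2 under these conditions.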